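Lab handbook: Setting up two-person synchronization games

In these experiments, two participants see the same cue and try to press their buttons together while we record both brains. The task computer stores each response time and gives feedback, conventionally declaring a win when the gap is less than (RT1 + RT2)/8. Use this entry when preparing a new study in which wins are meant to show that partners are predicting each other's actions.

1. Tighten the margin for fast presses, because the conventional rule lets two independent racers win on similar reflexes. Express RTs in seconds from cue onset. Use A = (exp(RT) − 1)/2.5 under 1.6 s, and A = RT from there upward. The pieces nearly join, so players feel no cutoff.
2. Declare a win when |RT1 − RT2| < (A1 + A2)/8. Leave the gap untransformed, or the penalty cancels out.
3. Tell participants to consider their timing before each round and that responding fast makes the task harder. Withhold the formula and breakpoint, which could give them a ready-made target.
4. Provide time to deliberate, such as 5 s of planning and a 6 s timeout. Penalize premature and missing presses to discourage both.
5. Pilot racing against coordinating, since results elsewhere are mixed and the penalty may not work here. Tighten the fast margins again if racing wins equally often.
6. Inspect RTs and raw gaps, because waiting widens the margin even without better coordination.
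7. For an exact replication, retain the conventional rule to preserve comparability, and report how often pairs raced.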